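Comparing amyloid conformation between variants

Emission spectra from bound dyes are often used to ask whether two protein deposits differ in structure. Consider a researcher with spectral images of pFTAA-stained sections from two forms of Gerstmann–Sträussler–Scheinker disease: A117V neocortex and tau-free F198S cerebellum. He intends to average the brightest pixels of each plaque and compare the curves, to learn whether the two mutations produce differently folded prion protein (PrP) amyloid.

A spectrum describes PrP only if the emitting dye is bound to PrP. Although pFTAA and HS-84 label A117V plaques, both can leave genuine F198S cerebellar cores unlit. The brightest pixels then lie at the periphery, probably on amyloid-β (Aβ), regardless of tau's absence. The supposed comparison of folds could be a comparison of two proteins.

Before extracting spectra, map the cores on flanking sections with thioflavin S and a mid-region PrP antibody, and map Aβ in every individual. Include a dye-positive control, and avoid formic acid retrieval on dye sections. Draw separate core and peripheral regions from these maps, and check the periphery by Aβ double labelling. Compare spectra only where confirmed cores themselves fluoresce.

If the cores stay dark, report thioflavin-positive PrP amyloid with no usable pFTAA spectrum. Do not substitute the peripheral signal or call the cores nonamyloid. A different fold could account for the darkness, but this remains a hypothesis based on scant qualitative evidence, and here brain region differs along with the mutation.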